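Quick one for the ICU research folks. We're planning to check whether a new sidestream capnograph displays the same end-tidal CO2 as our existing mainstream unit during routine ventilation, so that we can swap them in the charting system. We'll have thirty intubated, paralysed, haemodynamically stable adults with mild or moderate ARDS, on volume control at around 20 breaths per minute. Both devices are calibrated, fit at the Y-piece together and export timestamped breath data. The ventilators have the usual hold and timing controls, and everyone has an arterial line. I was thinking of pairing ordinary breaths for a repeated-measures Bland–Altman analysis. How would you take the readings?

Stacking two adapters at the Y-piece adds dead space, which can raise CO2 somewhat at ARDS tidal volumes. Both devices see the resulting breath, though, so that should have little effect on their difference. The sidestream pump also removes gas, typically 50 to 200 mL per minute, which is small beside these patients' minute ventilation and will be present in routine use anyway.

Its tubing delays and smooths the signal as well as carrying it. At 20 breaths per minute you have roughly two seconds of expiration, normally ample for the analyser to respond, but the plateau in ARDS often keeps rising, so smoothing could shave a little off the final value. Moisture handling can introduce another small offset. These are real properties of the device you intend to chart from, and your comparison should include them.

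An expiratory hold might look like a way to get a cleaner reading. However, it stops the flow while the pump keeps drawing, so the sidestream unit may pull in circuit gas while the mainstream sensor reads whatever lies in its window. Slowing the rate would give the analyser more time and could hide a disagreement that occurs at normal settings. Arterial samples would mainly tell you about the arterial to end-tidal gap, which does not determine whether two displays are interchangeable.

Paralysis and stable circulation mean neighbouring breaths should be very similar, but the transport delay could still cause mismatches. Repeated-measures analysis handles the clustering within patients, with the precision of your limits depending largely on having thirty people.

I would therefore take the readings as you proposed, simultaneously during ordinary ventilation, for a few settled minutes per patient. Align the exports for clock offset and sampling delay so that you pair displayed values from the same breath, and fix the clinically acceptable difference beforehand. If the limits of agreement and their confidence intervals fall inside it, make the swap for patients like these.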